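A dark band sits just above a membrane protein's predicted mass on a blot. It looks like a sugar-bearing form, but it can be an aggregate made by warming the sample in harsh detergent.

Similarly, PCR across the splice site of the plant messenger bZIP60 can give a small "spliced" peak from wholly unspliced template, probably because hairpins disturb copying. Both procedures manufacture something that nature might have supplied.

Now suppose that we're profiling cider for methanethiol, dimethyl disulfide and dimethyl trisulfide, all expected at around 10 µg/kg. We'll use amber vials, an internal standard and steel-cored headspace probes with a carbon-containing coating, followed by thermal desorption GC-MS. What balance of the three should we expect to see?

Again something easily altered is handled before it's identified, so we risk counting its products as original ingredients. Methanethiol is our protein or template, steel is possibly our harsh treatment, and polysulfide is our extra band. Suspect a profile shifted away from thiol.

In fruit purée, steel-cored probes can miss methanethiol despite a carbon coating, and may exaggerate polysulfides. Oxidation is only a proposed explanation, and labs disagree, so cider needs its own test. You can subtract a PCR background, but subtraction won't recover a missing thiol. Try a thin-film SPME device with one glass-jacketed PDMS bar, together in unstirred headspace for about 150 minutes at 40 °C, then desorbed together. Give both samplers a 10 µg/kg spike of methanethiol alone. A faithful one should show more thiol and no more polysulfide.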